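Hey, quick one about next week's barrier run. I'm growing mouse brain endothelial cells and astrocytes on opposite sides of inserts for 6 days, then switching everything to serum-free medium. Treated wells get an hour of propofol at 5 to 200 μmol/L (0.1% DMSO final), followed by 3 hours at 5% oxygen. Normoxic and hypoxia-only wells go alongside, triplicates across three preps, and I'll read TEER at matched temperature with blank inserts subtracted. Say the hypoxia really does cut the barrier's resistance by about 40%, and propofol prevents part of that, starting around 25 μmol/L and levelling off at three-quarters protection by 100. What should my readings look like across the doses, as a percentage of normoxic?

With normoxic wells at 100%, expect about 60% for hypoxia alone, and much the same at 5–10 μmol/L propofol. Readings should lift to roughly 65–70% at 25, reach around 80% at 50, and level off near 90% at 100 and 200.

The plateau comes from recovering three-quarters of a 40-point loss, which adds 30 points to 60. The intermediate values are rough, since they depend on how steep the curve is.

I did consider whether the DMSO could contribute, as it can affect membranes and scavenge radicals. But 0.1% for about four hours is well below what normally disturbs an endothelial barrier, and it's the same at every dose, so it can't generate a rise that tracks propofol. Any appreciable solvent effect would also show up as your lowest doses sitting away from the hypoxia-only value, which I wouldn't expect. You should see an S-shaped climb from about 60% to 90% against log dose.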